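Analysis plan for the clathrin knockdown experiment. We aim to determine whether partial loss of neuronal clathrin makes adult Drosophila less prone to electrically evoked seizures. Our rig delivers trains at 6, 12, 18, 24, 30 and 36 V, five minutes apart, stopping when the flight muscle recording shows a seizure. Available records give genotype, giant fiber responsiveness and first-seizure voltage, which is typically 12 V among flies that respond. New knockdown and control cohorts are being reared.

Fresh flies of each genotype will be randomized to begin at 6 or 24 V. The primary outcome will be the proportion seizing by 36 V, compared between genotypes within each arm by Fisher's exact test.

Both arms are needed because unsuccessful trains may protect flies despite resting, and unequal protection could mimic a threshold difference. Since support for this effect is preliminary, we will check agreement between arms for each genotype before censoring any non-responder. Resistance in both arms will support reduced baseline susceptibility. Resistance limited to the 6 V arm will suggest stimulation history.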